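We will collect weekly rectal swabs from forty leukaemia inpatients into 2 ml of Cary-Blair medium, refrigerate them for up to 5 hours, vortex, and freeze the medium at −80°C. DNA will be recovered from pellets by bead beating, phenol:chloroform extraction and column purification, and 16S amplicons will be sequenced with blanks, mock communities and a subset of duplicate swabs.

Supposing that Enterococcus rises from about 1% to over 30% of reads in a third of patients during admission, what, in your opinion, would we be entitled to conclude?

Let's start with whether handling could create this rise. Enterococcus is hardy, so we might worry about growth in transit. Going from 1% to 30% needs about a fortyfold gain relative to everything else, or more than five doublings. Five refrigerated hours in nutrient-poor Cary-Blair won't provide that, and pelleting and extraction biases should be broadly similar from week to week.

Next we ask whether swabs with little material, common after antibiotics, could be dominated by contaminants. We would need substantial enterococcal contamination that affected particular patients' later samples while sparing the blanks. With clean blanks and agreeing duplicates, that is unlikely.

Then we consider the denominator. Reads give us proportions, so Enterococcus can rise because it multiplies, because other bacteria disappear, or both. Antibiotics can deplete the others enough for this distinction to matter, and we would need quantitative measurements to separate them.

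We can conclude that about a third of these patients developed a real, large increase in the relative abundance of Enterococcus in their rectal microbiota, meeting the usual 30% definition of domination. These data alone would not establish absolute numbers, the cause, vancomycin resistance or hospital acquisition of a new strain.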